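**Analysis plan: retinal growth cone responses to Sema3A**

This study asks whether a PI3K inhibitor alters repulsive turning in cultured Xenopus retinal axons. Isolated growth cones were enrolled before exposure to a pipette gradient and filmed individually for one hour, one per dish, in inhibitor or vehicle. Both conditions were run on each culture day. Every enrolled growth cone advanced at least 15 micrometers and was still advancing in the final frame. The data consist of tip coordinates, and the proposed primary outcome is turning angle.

A turning angle describes only axons that keep growing. This matters in densely labeled tracts, where some axons can stop at a choice point while others produce a normal bend. Such tracts need their greatest width beyond the turn divided by their width at it. Here, each enrolled axon was followed separately and all kept advancing, so angles represent the full sample. Turning angle will therefore remain the primary outcome.

An analyst unaware of treatment will define the initial heading from the distal 20 micrometers of the axon in the first frame. The turning angle will lie between that heading and the line joining the initial and final tip positions. Turns toward the pipette will be positive, and turns away will be negative.

All enrolled growth cones will enter a linear model containing treatment and culture day. We will report the adjusted difference in mean angle, its 95% confidence interval and the cumulative distribution for each condition. Distance extended will be a secondary outcome, to show whether any change in steering accompanies a change in growth rate.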